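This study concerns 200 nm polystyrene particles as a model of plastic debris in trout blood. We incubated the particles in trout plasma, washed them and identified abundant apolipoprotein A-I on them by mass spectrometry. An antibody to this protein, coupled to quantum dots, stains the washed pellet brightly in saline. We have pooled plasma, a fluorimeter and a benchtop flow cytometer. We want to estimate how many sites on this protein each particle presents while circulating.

Labelling will be done in 50% plasma as well as saline, and read without washing. Plasma is expected to leave only about 5–20% of the saline fluorescence, even with free target removed and the protein still on the particles. Saline alone could overstate accessible sites ten- to twentyfold, probably because washing removes loosely associated proteins that screen them.

1. We will deplete the plasma of free apolipoprotein A-I and assay the remainder, since leftover target competes for antibody and mimics screening.
2. Because single particles scatter too weakly, we will illuminate many per event, raising concentration from 10¹¹/mL until side scatter clears the blank. Probe-only medium will set thresholds. Concentration, flow and detector settings will then stay fixed.
3. We will confirm that one twentieth of the saline signal would be distinguishable from background.
4. We will titrate probe in each medium for an hour with agitation. The standard temperature is 37 °C, which we will report as warmer than the fish.
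5. We will fit background-subtracted mean fluorescence to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is its half-saturating value and h is the Hill slope, and compare plateaus.
6. We will calibrate by reading washed, labelled particles on both instruments, using same-batch dot standards. At about one antibody per dot, dots per particle at saturation approximate accessible sites.
7. We will wash plasma-exposed particles and label them in saline. Recovery shows retained epitopes, while failure calls for a gel to check protein exchange or further adsorption. We will also read prelabelled, washed particles in plasma to test optical interference. If both match saline and depletion is adequate, plasma is hindering binding.

The expected drop rests on few targets, so our paired curves must establish it for trout. Counts will be reported as semi-quantitative averages that do not demonstrate uptake.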